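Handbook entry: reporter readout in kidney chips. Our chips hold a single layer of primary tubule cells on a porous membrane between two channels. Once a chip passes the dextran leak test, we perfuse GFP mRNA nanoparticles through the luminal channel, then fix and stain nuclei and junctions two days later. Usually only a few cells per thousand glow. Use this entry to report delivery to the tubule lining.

Leak-tight linings with normal junctions can bear unpolarized cells that take up reporter.

1. Collect confocal stacks from membrane to lumen, because imaging only the top favors these passengers.
2. Reslice each positive orthogonally, since side views reveal whether it shares the junctional belt or lies above it.
3. Divide integrated positives by all integrated cells, logging overlying cells apart so they cannot inflate delivery.
4. Examine undosed chips, earlier fixations and luminal washes before labeling overlying positives artifacts, because the lining can expel cells after genuine uptake.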